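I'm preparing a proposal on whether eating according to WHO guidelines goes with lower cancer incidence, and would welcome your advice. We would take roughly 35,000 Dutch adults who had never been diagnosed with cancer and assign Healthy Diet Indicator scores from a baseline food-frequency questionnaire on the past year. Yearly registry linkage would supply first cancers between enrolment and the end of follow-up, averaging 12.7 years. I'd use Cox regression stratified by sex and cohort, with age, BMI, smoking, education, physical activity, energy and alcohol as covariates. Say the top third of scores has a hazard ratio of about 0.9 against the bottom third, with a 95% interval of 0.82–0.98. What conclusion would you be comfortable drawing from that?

Let's ask what separates our top and bottom thirds besides their usual diet. One possibility is that some people already had an undiagnosed cancer that changed their eating. We can size that up. Symptoms that alter diet usually precede diagnosis by months, and our questionnaire covers a whole year. In an ageing cohort followed for 12.7 years, the first two years might supply roughly a tenth of the cases. For those alone to produce 0.9 overall, their hazard ratio would have to be around 0.35. That is implausible when many common cancers, including breast and prostate, rarely affect appetite before diagnosis, and when symptoms could push scores either way. Dropping the first two years is an easy check, and we'd expect little movement.

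Next, healthier eaters may have smoked less even within our smoking categories. Adjustment removes much of that difference, but the remainder won't cancel, because it tends to favour the top third. If the leftover imbalance were equivalent to five percentage points of smokers, with a relative risk of about 1.7, we'd get a bias of roughly 3%. Explaining the entire association would take about three times that imbalance after adjustment, which is unlikely. Still, a few percent matters for a causal claim when our upper limit is 0.98, so we'd also look at never-smokers.

Finally, one questionnaire measures long-term diet imperfectly. Because it precedes diagnosis, that error should mostly blur the groups and weaken a real association.

We can comfortably conclude that closer adherence to the WHO guidelines goes with modestly lower cancer incidence in this population, with an adjusted hazard about 10% lower and compatible with 2–18% lower. That answers the question you posed, and reverse causation is an unlikely explanation. We'd word it as an association, without claiming that adopting the diet would cut risk by that amount.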